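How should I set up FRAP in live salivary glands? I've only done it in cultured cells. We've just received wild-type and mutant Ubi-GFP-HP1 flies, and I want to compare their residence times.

Dissect wandering third instar glands in Schneider's medium, mount them in medium under a coverslip with spacers, and image within 30 minutes. Drift is the main new problem, so use polylysine-coated glass and register the frames.

With a 40× or 63× objective, take ten prebleach frames and bleach a 1 to 2 µm spot in the chromocenter of a shallow nucleus. Image every 0.2 seconds for 20 seconds, then every second until recovery plateaus. Subtract background and normalize to whole-nucleus fluorescence. Aim for 20 nuclei from at least five larvae per genotype.

Rear both lines at the same temperature and compare similarly bright nuclei, since HP1 dosage can affect exchange. Some Ubi transgenes give more protein at 18°C than at 25°C, so recheck brightness if you rear cooler for bigger glands. Also try two spot sizes. If recovery differs, diffusion contributes, and residence times will need a reaction-diffusion fit.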